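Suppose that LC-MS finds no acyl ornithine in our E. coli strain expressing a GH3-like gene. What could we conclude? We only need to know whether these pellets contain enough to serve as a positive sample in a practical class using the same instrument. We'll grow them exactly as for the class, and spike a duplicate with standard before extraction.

Best answer: Losses during extraction would be most people's concern, but recovering your spike would exclude them.

A blank from intact cells is often ambiguous, because an enzyme may be competent yet unsupplied. GH3-like enzymes can indeed be active in lysate given ATP, magnesium, ornithine and dispersed palmitate while making nothing detectable in E. coli, perhaps because free fatty acid is scarce.

That may well happen in your strain, but it matters only to someone asking what the protein can do. You are asking what the pellets contain, and that is what you measure. Run the cellular analysis as planned. If the spike appears and the unspiked sample is blank, conclude that these pellets won't serve as your positive sample.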